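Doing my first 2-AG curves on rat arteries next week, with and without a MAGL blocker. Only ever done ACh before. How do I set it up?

Run it like your ACh curve, but in parallel segments with one curve each, because 2-AG washes out poorly. From each rat, use one segment for 2-AG with the blocker's vehicle, one for 2-AG with blocker, and ideally two for matching time controls given solvent instead of 2-AG. Small mesenteric arteries are a good choice.

After your usual potassium and ACh checks, incubate with 300 nM JZL184 for 40 minutes and leave it in. It binds covalently, so inhibition builds with time, and higher concentrations can relax these arteries by themselves, mimicking potentiation. The threshold is uncertain, so first compare blocker alone with vehicle on precontracted segments for a full curve's duration, and use less if it reduces tone. JZL184 is less potent at rat than mouse MAGL, so KML29 is a good, more selective alternative, checked the same way.

Precontract to a matched 70 to 80% of maximum with phenylephrine, or U46619 if control tone fades. Add 2-AG from 1 nM to 30 µM in half-log steps, allowing roughly three to five minutes each, as responses are slower than with ACh.

Store 2-AG at −80 °C. If it comes in acetonitrile, evaporate that under nitrogen and redissolve in ethanol on the day. Keep dilutions in glass on ice, since it sticks to plastic and quickly isomerizes in buffer. A 30 mM top stock keeps cumulative ethanol to roughly 0.1 to 0.2% if you use small additions.

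Aim for six to eight rats and compare relaxation against the time controls, using area under the curve if there is no plateau. If the blocker does nothing, try adding 10 µM indomethacin to both groups, because cyclooxygenase also metabolizes 2-AG, and incubate longer before raising the blocker concentration.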